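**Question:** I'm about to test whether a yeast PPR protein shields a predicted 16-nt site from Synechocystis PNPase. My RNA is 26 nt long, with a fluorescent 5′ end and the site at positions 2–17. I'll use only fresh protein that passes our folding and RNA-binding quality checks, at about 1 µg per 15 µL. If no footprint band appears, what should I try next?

**Best answer:** Most people would blame dead protein, but your quality checks cover that. Look instead at how much has to go right after binding before you see anything. Each additional hurdle between an activity and its signal removes some genuine positives. In mycobacteria, for instance, a gene can resist deletion although cells grow well without it, possibly because mutants must also compete and survive selection to be counted.

Your additional hurdle is a collision. PNPase can load on the nine nucleotides beyond the site and reach the protein already working processively. It may then carry straight on, probably knocking the protein off. For one yeast PPR protein, eight nucleotides seem to be enough. Like the viable mutant that never becomes a colony, your complex would leave no trace, and you'd abandon a correct prediction. Not every lab sees this, so treat it as something to test.

Next, try an RNA that stops at position 17 or 18, with a 3′ hydroxyl, beside the original. Bind for 20 minutes on ice, then give it 0.2 µg PNPase for 30 minutes at 25°C in 2 mM each of magnesium and phosphate. Quantify the full-length band against a protein-only lane, since there will be no size shift. Partial survival counts if it grows with protein dose and the BSA and nonbinding-RNA controls are degraded. If protection still fails, gel-shift that same RNA. If it works and you need the boundary, try Dis3 on a separate tailed substrate.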